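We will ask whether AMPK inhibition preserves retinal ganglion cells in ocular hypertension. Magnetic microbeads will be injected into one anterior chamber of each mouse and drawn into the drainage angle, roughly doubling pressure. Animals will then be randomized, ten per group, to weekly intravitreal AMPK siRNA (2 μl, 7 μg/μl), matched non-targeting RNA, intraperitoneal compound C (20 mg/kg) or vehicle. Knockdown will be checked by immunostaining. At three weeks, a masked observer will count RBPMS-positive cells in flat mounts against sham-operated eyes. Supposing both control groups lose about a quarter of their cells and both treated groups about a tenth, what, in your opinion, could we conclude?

Let's start with what we count, which is cell bodies containing enough RBPMS to stain. If nothing were protected, could treatment just brighten fading cells? It would have to return about 15% of the normal population to view. RBPMS is a fairly robust marker in injured ganglion cells, and beads in the angle don't obscure the retina, so a staining artefact that large with both treatments is unlikely.

Next, we could be seeing effects unrelated to AMPK. Compound C inhibits other kinases, and intravitreal injections can provoke protective injury responses. But the non-targeting RNA controls for injection and general RNA effects, and the siRNA and drug are unlikely to share an off-target action. Without real protection, we would expect all four groups to lose about a quarter.

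Could both treatments simply lower pressure? That would need a substantial, sustained fall despite mechanically blocked drainage, which seems unlikely, though tonometry during treatment would confirm it.

Provided knockdown is confirmed, we could conclude that AMPK inhibition partly preserves RBPMS-positive ganglion cells at three weeks, preventing roughly 60% of the loss. This supports a contribution of AMPK to the damage, while leaving open whether it acts within the ganglion cells themselves and whether axons, vision or longer-term survival benefit.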